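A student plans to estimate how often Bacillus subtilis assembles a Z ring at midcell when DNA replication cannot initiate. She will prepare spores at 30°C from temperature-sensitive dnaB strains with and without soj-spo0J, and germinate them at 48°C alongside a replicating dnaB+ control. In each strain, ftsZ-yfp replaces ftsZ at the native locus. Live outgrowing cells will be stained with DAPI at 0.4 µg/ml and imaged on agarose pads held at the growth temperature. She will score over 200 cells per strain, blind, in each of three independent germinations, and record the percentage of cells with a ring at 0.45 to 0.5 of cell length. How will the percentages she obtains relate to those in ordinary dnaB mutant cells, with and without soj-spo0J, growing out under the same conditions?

The step I would look at hardest is making FtsZ-YFP the only FtsZ in cells growing at 48°C. Fluorescent tags on the C terminus of FtsZ compromise its function, and this is the end that binds its membrane anchors, FtsA and SepF. B. subtilis can manage with such a fusion alone at 30°C, but ring assembly and division typically become heat sensitive. Spore preparation could therefore look fine, with the defect appearing only at the temperature needed to inactivate DnaB.

That is likely to be a large effect. Even the dnaB+ control should tend to form filaments with diffuse fluorescence or aberrant structures. Normalising to it would not help, since a partly defective FtsZ may respond differently to the nucleoid and to loss of soj-spo0J.

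Her percentages will probably fall well below those of ordinary dnaB cells, possibly near zero in both backgrounds, hiding any real effect of soj-spo0J. She should keep native ftsZ and express a low level of ftsZ-yfp from an ectopic site such as amyE, or use anti-FtsZ immunofluorescence on untagged strains. Before scoring the mutants, she should confirm that the tagged dnaB+ strain forms normal midcell rings and divides at 48°C.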